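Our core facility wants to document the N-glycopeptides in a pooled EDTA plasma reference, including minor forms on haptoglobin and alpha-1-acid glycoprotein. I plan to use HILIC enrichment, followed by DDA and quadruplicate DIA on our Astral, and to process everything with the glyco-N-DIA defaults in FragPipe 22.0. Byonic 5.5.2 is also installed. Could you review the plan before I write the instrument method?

The change that matters most is the search. Those defaults carry only a little over half of your DDA glycopeptide identifications into the library, so your reference document would omit forms you had already identified. Searching the DIA files directly in Byonic yields about twice the matches per run, possibly in part through its different error control and a smaller database.

Write the method with 3 Th isolation across m/z 955–1655 and 30% normalized collision energy. In Byonic, select a plasma protein database, enable computation of up to two precursors per scan from MS1, and enter 10 ppm precursor and 20 ppm fragment tolerances. List a glycopeptide when it passes a 1% peptide false discovery rate in at least two of the four injections.

That threshold does not vouch for glycan composition, so review Y ions and monoisotopic peaks for your minor forms. Keep the FragPipe output too, because about two fifths of its hits escape Byonic. Issue the Byonic list as the main inventory, with library quantities in a separate table marked as a subset.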